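**Study guide: choosing between candidates**

A needle entering a medaka fish egg is customarily aimed at the cytoplasm. One DNA construct looks ordinary there but yields much more protein from the yolk, possibly because its promoter works especially well in the layer around it.

Plant wall enzymes can be similarly misjudged. Injected into leaves in one neutral buffer, an enzyme that prefers acid barely marks the tissue, although it softens it readily at its own pH. Both tests underrate a candidate held far from its best conditions.

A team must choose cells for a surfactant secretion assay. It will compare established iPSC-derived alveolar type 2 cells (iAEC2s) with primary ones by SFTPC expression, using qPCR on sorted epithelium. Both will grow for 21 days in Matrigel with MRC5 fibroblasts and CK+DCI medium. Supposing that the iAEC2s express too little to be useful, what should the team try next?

Cells from two sources face one set of conditions, so a low score may reflect a poor fit to those conditions.

| Part | Eggs | Leaves | Lung cultures |
|---|---|---|---|
| Shared setting | Cytoplasm | Neutral buffer | Three weeks with MRC5 |
| Underrated candidate | Construct strong in yolk | Enzyme preferring acid | iAEC2s |
| Measurement | Protein yield | Softening | SFTPC |

The team risks rejecting a renewable cell source for a defect that the test created. The particular effect is known from one iPSC line: the fibroblasts that sustain primary cells reduce SFTPC in iAEC2s within a week, and a subset shifts to a KRT17-positive transitional state.

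Retest with fresh, feeder-free iAEC2s. Start the primary cocultures about 21 days before harvest. Two weeks later, plate the iAEC2s alone at 400 cells/µL of Matrigel, so that both reach similar confluence on the same day. Keep CK+DCI throughout, and measure KRT17 alongside SFTPC before choosing.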